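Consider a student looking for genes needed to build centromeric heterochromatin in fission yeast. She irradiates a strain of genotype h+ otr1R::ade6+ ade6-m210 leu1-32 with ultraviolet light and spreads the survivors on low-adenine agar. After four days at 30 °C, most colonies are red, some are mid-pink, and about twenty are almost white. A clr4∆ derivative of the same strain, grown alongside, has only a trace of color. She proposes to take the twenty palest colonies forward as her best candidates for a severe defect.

Her choice is sound, and she should pick the faint pink to nearly white colonies.

The shade that corresponds to complete heterochromatin loss depends on the allele at the endogenous ade6 locus. Choosing the palest colonies goes wrong in strains with the deletion allele ade6-DN/N. There, clr4∆ is distinctly pink, so the pinks are the ones to keep, and whiter colonies can have chaperone, transcription or pigment defects. Her strain carries ade6-m210, in which clr4∆ itself is nearly white. Laboratories have had mixed results with these shades, so always check a matched control. Hers looks as expected.

She can therefore continue in the ordinary way, restreaking the twenty beside the parent and clr4∆. Color only enriches for hits, and several kinds of mutant share this pale range, so the usual molecular confirmation follows. RT-qPCR should show a raised reporter transcript. A general heterochromatin mutant will also have strongly raised tlh RNA, and its H3K9me2 will fall to background at both dg and tlh.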